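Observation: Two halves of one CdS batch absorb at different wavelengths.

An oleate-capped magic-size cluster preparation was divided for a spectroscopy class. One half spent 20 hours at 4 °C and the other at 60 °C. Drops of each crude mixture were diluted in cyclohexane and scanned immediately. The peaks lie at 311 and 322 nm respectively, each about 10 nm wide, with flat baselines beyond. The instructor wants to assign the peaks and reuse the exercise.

Such spectra arise because incubation temperature selects between two isomers of the cluster. Cold incubation gives the form absorbing at 311 nm, and warm incubation gives the form absorbing at 322 nm. Assign the peaks accordingly and keep the recipe.

Oleate can cause trouble when clusters are purified into powders, since some may become ordinary quantum dots and mislead a structural analysis. Phenylacetate is the safer starting ligand for that work. Here the crude mixtures are simply diluted and scanned, so there is no purification to cause the damage, and oleate serves well.

For the class, incubate each half until its peak stops growing and leave it at that temperature until needed. Blank the instrument with cyclohexane, dilute a drop and scan at once, because the isomers can interconvert when the temperature changes. Avoid cuvettes wet with alcohol, which can favor the 311 nm form. Results differ somewhat from lab to lab, so rescan a diluted sample over one class period to learn how much time students have.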